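Can a label manufacture the thing it reports? I've been reading about detecting extra sulfur on proteins with a bulky tag that shifts them on a gel. Subunits that were all linked in pairs can emerge as tagged singles, probably because tagging breaks a fragile sulfur bridge. An untagged, unreduced lane exposes the difference. What I take from this is that the species seen after a detection reaction may be of that reaction's making.

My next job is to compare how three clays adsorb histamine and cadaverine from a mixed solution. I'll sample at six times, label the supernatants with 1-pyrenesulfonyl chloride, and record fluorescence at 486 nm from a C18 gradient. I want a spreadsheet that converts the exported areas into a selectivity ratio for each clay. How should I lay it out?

One column per amine would assume that my tag preserves the number of species. Like the bridged protein, histamine has a feature that complicates tagging: its imidazole ring, which probably reacts in more than one tautomeric form. I might mistake the extra products for breakdown on the clay. If one fell under cadaverine, I'd overestimate the cadaverine remaining and underestimate its adsorption.

The chemistry differs from the protein's, and so must the control. An untagged aliquot would be invisible to my detector, so I need a known, single input.

The particular fact to build around is that fully labelled histamine can give three widely separated excimer peaks, all with the doubly labelled mass, while linear amines give one apiece. I'll label a dilution series of histamine alone, plus a reagent blank, and locate every peak that tracks concentration. I'll adjust the gradient until the one just after cadaverine has a resolution of at least 1.5. Each confirmed peak then gets its own column, and only their sum enters the histamine calibration and the ratios.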